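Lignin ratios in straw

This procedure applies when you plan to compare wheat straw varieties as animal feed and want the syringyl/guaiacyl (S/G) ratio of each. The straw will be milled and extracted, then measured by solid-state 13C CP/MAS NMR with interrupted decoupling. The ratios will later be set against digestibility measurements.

1. Begin with a peak fit. The familiar alternative, subtracting a pine spectrum, is known in poplar to give about half the HSQC NMR ratio and to hide small differences by compressing the range.
2. Assign 153 ppm to S and both 148.5 and 146.5 ppm to G. Model adjacent signals that enter the window, so their area is not counted as lignin.
3. Optimize one representative straw spectrum, then fix its positions, widths and shapes for all varieties. Leaving only amplitudes adjustable makes the overlap divide consistently.
4. Compute S/G as the 153 ppm area over the sum of the other two, since together they represent G.
5. Pick a few varieties from across the range and process them by subtraction too, because the comparison turns out differently in different labs.
6. Run HSQC on that subset even if the calculations agree. Ferulate in grasses is expected to overlap G, which could affect both.
7. If the fit tracks HSQC, use it throughout, and if only subtraction does, use that. If neither does, try HSQC first as the replacement for the remaining straw.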